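A reproductive biologist would naturally assume that a missing implantation signal should be replaced on its normal day. Yet in mice with deficient uterine glands and weak progesterone responses, that dose can fail while one given a day later works. The uterus is simply late in becoming ready.

Similarly, slices of aged rat brain acquire the ability to weaken their synapses more slowly after cutting than younger slices do, possibly because of calcium changes. An early test shows a deficit that later fades. Both systems appear incapable when held to a robust counterpart's schedule.

**Worked case**

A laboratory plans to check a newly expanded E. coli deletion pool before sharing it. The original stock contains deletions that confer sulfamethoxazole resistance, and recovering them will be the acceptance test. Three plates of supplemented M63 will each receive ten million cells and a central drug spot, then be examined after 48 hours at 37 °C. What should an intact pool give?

The test asks impaired cells to perform by a time that suits unimpaired ones. The outer lawn stands for the normal mouse or younger slice. Resistant cells within the zone, still partly inhibited, stand for the late uterus or aged slice. Expect a complete lawn around a zone that may well be empty on all three plates. A good pool could be thrown away.

The remedy follows the slices more closely than the mice, since it is the observation that must move, while the drug still goes on at the start. Sulfonamide-resistant deletions can take about a week to form visible colonies, unlike those resistant to other drug classes. Photograph at 48 hours, but decide at seven days, against parent-only plates incubated just as long. Sequence up to about 48 colonies per plate, and count an expected deletion as recovered when at least two separate colonies carry it.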